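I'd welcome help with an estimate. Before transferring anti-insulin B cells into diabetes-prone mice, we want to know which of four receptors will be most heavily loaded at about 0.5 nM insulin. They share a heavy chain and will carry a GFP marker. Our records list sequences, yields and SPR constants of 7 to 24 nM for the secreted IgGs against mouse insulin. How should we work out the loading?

People usually ask first whether the affinities are for the host's own insulin, and yours are.

The gap I see is between the object you have characterised and the object you want to predict. Sharing a binding site does not guarantee that two constructs behave alike, and the closer the candidates, the less discrepancy it takes to scramble them. You have data on secreted IgG and a question about membrane receptors. An anti-insulin clone that trails slightly by SPR can be much the better at holding insulin on cells. We don't know why, or how commonly, but calculating from your records could badly underestimate one receptor and exclude it from the transfer.

SPR can give the wrong order even when receptor levels match, so measure loading directly. Put all four receptors and a nonbinder into B cells, and compare them within one tight gate of Fab-stained surface immunoglobulin. Run singly biotinylated mouse insulin from 0.1 nM to 10 µM, remembering that it self-associates at the top. Repeat with unlabeled insulin and a noncompeting antibody after rapid, uniform washes, normalising specific signal to saturation. Add a competitor chase for half-lives, and use those with the occupancy near 0.5 nM to decide which cells to transfer.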